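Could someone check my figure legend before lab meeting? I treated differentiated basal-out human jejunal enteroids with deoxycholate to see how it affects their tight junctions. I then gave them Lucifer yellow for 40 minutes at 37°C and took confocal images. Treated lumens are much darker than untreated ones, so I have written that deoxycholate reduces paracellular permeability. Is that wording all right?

That legend could report damage as protection. Healthy basal-out enteroids can pump Lucifer yellow inward, probably via BCRP, so darker lumens may mean escaping dye or weaker transport.

Measure retention instead. Preload with 100 µM for about 30 minutes at 37°C, then follow the lumen-to-bath ratio, relative to its starting value, for 90 minutes with calcium present. Finally, apply excess EDTA for 30 minutes. Intact enteroids load, stay bright and then fade. Evidence is limited and reports conflict, so confirm that sequence in your untreated cultures.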